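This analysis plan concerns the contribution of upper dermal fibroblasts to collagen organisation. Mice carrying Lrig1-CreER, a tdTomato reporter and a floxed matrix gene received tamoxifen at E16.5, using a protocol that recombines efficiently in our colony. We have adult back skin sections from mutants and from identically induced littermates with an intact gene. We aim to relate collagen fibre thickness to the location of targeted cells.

A quick analysis would wrongly treat reticular dermis as untargeted control tissue. Although sparse induction labels mainly arrector pili and dermal papilla, efficient induction reaches papillary dermis, abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells among adipocytes. We will therefore divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells in each compartment of each mouse, keeping the sheath separate. The reticular fraction is poorly established and must be measured here. Collagen will be compared between genotypes within each layer, and deletion will be verified independently of the reporter.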